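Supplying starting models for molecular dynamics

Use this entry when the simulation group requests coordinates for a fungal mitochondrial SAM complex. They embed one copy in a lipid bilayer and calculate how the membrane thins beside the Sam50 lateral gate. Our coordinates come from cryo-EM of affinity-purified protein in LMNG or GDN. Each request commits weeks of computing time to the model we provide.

1. Check the map for inverted dimers. Simply deleting one partner leaves an open gate that may reflect artificial pairing and bias the simulation.
2. If pairs occur, repurify with 200 mM arginine in the extraction, wash and elution buffers. Start early, because reversal is unproven.
3. Drop arginine for gel filtration, where it is no longer required.
4. Compare treated and untreated concentrates on blue-native gels before imaging, because suppression is partial.
5. If necessary, shortlist other additives by thermal unfolding and aggregation. Repeat steps 2–4 with each, since stability alone cannot establish copy number.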